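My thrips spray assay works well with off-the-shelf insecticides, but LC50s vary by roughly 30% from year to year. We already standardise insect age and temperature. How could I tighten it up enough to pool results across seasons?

I'd run one reference insecticide of verified strength in every assay and pool the results as potency relative to that reference. A 30% shift between years is already good for an insect bioassay, where twofold differences are common, so expect some to remain after tightening up. Choose a reference that acts similarly to your test products, and if you use field thrips, run a susceptible colony alongside so that real changes in resistance stay visible.

The first thing I'd tighten is the delivered dose. Weigh the deposit on a glass disc each session, aiming for a fixed figure such as 2 mg per square centimetre, within 10%. Next come the products themselves, since formulations age and get revised. Even a new bottle can differ from its labelled content, shifting every dose in a way that weighing won't reveal. To see whether that explains any of your drift, have each bottle assayed in triplicate by chromatography each season and calculate dilutions from the measured content. Analyse samples of the spray solutions too, and base LC50s on those concentrations.

Record lots, make dilutions fresh with the same water and wetter, and test old and new bottles side by side before switching. Then fix the remaining biology by using females only, the same host cultivar and leaf age, consistent humidity and rearing density, and one scoring time with a written rule for moribund insects.

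Use six or seven concentrations spanning roughly 10 to 90% mortality, with about 20 to 30 thrips at each, and repeat on at least three separate days. Extra days usually help more than extra insects on one day. Aim for control mortality below 10%, and repeat runs above 20%.

To pool, fit a probit or logit model to the raw counts against log concentration, allowing for control mortality, with season as a factor and run as a random effect. Combine seasons when the slopes are similar and the confidence intervals for their potency ratios fall within a margin set beforehand, such as twofold. Otherwise, report each season against its own reference.

Try that model on your existing data first, marking concentrations calculated from labels as nominal. If runs within a year vary enough to explain the differences between years, you may be able to pool already.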